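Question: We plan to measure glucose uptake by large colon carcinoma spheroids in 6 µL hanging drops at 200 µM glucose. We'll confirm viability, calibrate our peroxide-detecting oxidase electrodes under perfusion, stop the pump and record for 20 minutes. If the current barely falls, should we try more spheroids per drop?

Best answer: Dead tissue is the usual suspect, but your viability test covers that. Look instead at how you calibrate in moving liquid and measure in still liquid. A sensor that reads its own reaction product stays up to date only if that product leaves promptly. With your pump off, peroxide can linger for hours and hold the current up while glucose falls, making hungry spheroids look idle.

Before adding tissue, put an enzyme-free, hydrogel-coated electrode in each drop and run tissue-free drops too. Some rigs show little interference, so keep direct calibration if the enzyme-free current stays small and the empty drops read correctly after allowing for evaporation.

If peroxide contributes substantially, model it as a second species. Record for hours, multiply the background-subtracted current by the fraction of drop volume remaining, and fit two exponentials. Identify peroxide's exponent by stopping flow on a peroxide-only solution. The other describes glucose depletion, and subtracting the enzyme's rate constant from it leaves the spheroid's.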